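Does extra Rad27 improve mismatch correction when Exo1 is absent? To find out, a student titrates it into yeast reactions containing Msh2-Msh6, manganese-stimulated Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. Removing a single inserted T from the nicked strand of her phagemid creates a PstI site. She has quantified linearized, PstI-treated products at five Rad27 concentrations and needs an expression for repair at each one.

Start from the requirement that fragments need two severed strands. At a restored site, PstI severs both. At an uncorrected site, it can sever the strand lacking the T, while Mlh1-Pms1 supplies the other cut within about five nucleotides. The measured percentage, P = 100 × fragments / (fragments + full-length linear DNA), therefore sums restored and merely incised molecules.

Restoration requires polymerase, whereas incision requires Msh2-Msh6, PCNA, RFC and Mlh1-Pms1. Withholding polymerase alone consequently isolates the incised class. At every Rad27 concentration:

Synthesis-dependent repair ≈ P(all components) − P(polymerase withheld).

She should plot both terms too, since the classes overlap: some incised molecules could have gone on to be repaired.

Using a tube without Msh2-Msh6 as the second term would assume that background stays constant when the complex is removed. However, incision stops, and strand displacement by polymerase δ can rise. With abundant Rad27, the calculated repair could even be negative. She should establish mispair dependence with Msh2-Msh6(F337A), which loses mispair binding but keeps displacement suppressed. Any repair that needs recognition should then be lost.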